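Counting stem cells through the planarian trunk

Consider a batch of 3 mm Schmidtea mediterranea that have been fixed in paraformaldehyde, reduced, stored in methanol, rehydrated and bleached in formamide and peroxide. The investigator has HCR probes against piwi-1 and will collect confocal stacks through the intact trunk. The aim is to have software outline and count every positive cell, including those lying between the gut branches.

A hasty count would miss interior cells while the maximum projection looked convincing. Proteinase K is an incomplete remedy, since it improves penetration but barely brightens each cell. SDS improves neither.

Although the animals are already bleached, incubate them in the depigmenting solution DEEP-Clear S1 for 30 minutes at 37°C. This markedly improves both deep labeling and brightness, and digestion adds nothing to it.

Wash in SSCT (5× SSC, 0.1% Triton X-100). Prehybridize for 30 minutes and hybridize with 10 nM probes for two hours, both at 37°C. Give four 30-minute washes in HCR wash buffer at room temperature, which yields roughly triple the signal of 37°C washes. Rinse, equilibrate in amplification buffer and amplify overnight at room temperature with 60 nM of each hairpin. Wash, post-fix, quench and wash again. Mount in ProLong Glass, avoiding Scale S4, which abolishes the fluorescence.

Cooler washes are less stringent, so include irradiated and no-probe controls. The supporting evidence is narrow and concerns signal quality, so check automated against manual counts in single deep planes.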